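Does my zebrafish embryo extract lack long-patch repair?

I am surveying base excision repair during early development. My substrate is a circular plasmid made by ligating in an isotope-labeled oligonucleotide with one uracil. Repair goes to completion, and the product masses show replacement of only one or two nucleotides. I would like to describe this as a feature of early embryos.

Best answer: Test supercoiled DNA first. Ligation leaves your circles relaxed, which in Xenopus egg extract conceals most patches beyond 2 nt. Zebrafish may differ, since the evidence is narrow and the effect appears modest in human extract.

Incubate half your substrate with DNA gyrase and ATP for about three hours at 37°C, and mock-treat half. Phenol-extract and precipitate both, confirm supercoiling on an intercalator-free gel, and compare their repair side by side. Even if both give short patches, check a lower-GC downstream sequence and upstream replacement before crediting the embryo's enzymes.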